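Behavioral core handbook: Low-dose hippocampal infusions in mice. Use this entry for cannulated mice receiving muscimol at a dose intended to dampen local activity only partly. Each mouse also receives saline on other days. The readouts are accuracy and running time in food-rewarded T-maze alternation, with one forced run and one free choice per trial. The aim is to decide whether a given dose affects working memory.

1. **Plan both stationary and rotated testing before training starts.** A mildly impaired animal may score normally by recognizing the arm it just visited. Wiping deals only with odor, whereas rotation also makes markings and textures useless. That is its main purpose, rather than preventing body-turn strategies.
2. **Set a symmetrical cross maze on a turntable among clear landmarks.** Four arms let you rebuild the same T in the same room position after every turn.
3. **Pretrain both versions.** Allow about twelve standard sessions of eight trials, then at least four drug-free rotation sessions. Otherwise, drug effects become confused with reactions to novelty.
4. **Run the sample from south with north blocked.** Force the mouse east or west and let it eat, giving it a location to remember.
5. **Remove the mouse and rotate by 90° or 180°, either way.** Balance angle, direction, and sample side, never using one value more than twice consecutively. Using only 180° would reward following the same physical arm.
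6. **Reblock north, open both goals, and release from south.** Bait and score only the room location opposite the sample as correct, so arm identity cannot guide the choice.
7. **Keep the delay near ten seconds if feasible.** Match delay and handling on stationary trials, since either could alter accuracy.
8. **Counterbalance infusion and task order.** This separates treatment from practice. Compare running times to detect motor effects.
9. **Check that saline performance stays well above 50% with rotation.** The procedure rests on limited chemogenetic work in rats, so its suitability for infused mice needs confirming.
10. **Estimate the drug effect in each version.** Test the drug-by-task interaction before calling an effect rotation-specific, and use Bayes factors before declaring memory spared. Rotation may simply be harder and leaves directional information intact, so a deficit does not establish a selective problem with landmarks.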